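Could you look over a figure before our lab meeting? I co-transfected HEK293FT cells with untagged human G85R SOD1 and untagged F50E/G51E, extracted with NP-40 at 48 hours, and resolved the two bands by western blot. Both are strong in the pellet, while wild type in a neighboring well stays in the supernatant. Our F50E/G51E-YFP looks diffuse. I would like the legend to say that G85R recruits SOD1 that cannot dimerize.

Hold the legend until you have fractionated untagged F50E/G51E expressed alone. Although it folds almost normally when purified, expect it to be roughly as insoluble as A4V after 48 hours in these cells. Diffuse YFP offers no assurance, since protein can pellet without forming visible inclusions.

Replace the G85R plasmid with empty vector, keep monomer expression and extraction the same, and include wild-type and A4V standards. Calculate pellet signal divided by supernatant signal for each. Appearance in the pellet is a usable readout only if the monomer alone sits near wild type.

If it sits high, try less DNA, though that may not help. Then compare ratios with and without G85R at 24 and 48 hours. Do not subtract a fixed baseline, because this pair can reduce each other's insolubility early on.

For association, treat cells expressing fluorescent fusions with 0.1% saponin for 30 minutes before fixing, and look for monomer retained in G85R inclusions. Include each fusion alone and swap the tags. If the two arrangements disagree, report recruitment as unresolved.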